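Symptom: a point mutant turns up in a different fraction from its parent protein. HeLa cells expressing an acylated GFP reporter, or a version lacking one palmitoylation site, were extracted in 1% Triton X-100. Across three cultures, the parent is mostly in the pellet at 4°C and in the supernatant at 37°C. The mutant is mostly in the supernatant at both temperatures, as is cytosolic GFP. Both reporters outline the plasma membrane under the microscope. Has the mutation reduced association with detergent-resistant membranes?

The mutant already dissolves at 4°C, where its parent resists extraction. An intermediate temperature, such as 20°C, is needed when both proteins pellet in the cold and dissolve in the warmth, since those extremes can conceal unequal strengths of association. Here the cold extraction separates them and the controls behave, so the usual reading stands. Calculate background-subtracted pellet/soluble ratios at 4°C, compare them across cultures with Welch's t-test, and report the reduction in detergent resistance, remembering that it is only a proxy for raft association in living cells.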